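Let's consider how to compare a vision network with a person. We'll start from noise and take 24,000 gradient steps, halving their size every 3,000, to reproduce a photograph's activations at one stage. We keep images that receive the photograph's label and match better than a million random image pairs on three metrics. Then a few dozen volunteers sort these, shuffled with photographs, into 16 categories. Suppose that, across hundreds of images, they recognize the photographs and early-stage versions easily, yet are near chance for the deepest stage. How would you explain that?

It helps to recall where this method comes from. Metamer tests began with colour matching and were extended to hand-built models of texture and early vision. They rely on a close match in the model's representation and on a human task that would reveal whether the relevant information survived. A deep network is less transparent and harder to invert, so you need to ask whether those properties carry over.

The first risk is that optimisation fails at depth, leaving noise that never matched the photograph. To explain near-chance recognition, that failure would have to affect most of your retained images. Yet each receives the correct label and beats a million random pairs on three metrics, after a long optimisation with shrinking steps. The matches needn't be exact, but gross failure is unlikely. The human task also works, since the same volunteers recognise interleaved photographs and early-stage images.

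The second risk is that starting from noise favours unnatural solutions. It does, because whatever the stage ignores can remain noisy. That limits what you can say about all possible matching images, but it doesn't undermine the comparison. If the stage captured what people use for recognition, a close match should preserve the category wherever the search began. Your early-stage images also show that this starting point can yield recognisable results.

The likeliest explanation is that the network's deep invariances differ from ours. Early stages retain enough detail that matching them nearly reconstructs the photograph. Successive stages discard more, until the activations can be reproduced by patterns lacking the shapes and arrangements people need. The network treats those patterns as equivalent to the photograph, while people cannot even assign them to its category. You can conclude that this network's deepest stage is a poor match to human recognition in that respect, although success at early stages does not by itself show that they are human-like.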